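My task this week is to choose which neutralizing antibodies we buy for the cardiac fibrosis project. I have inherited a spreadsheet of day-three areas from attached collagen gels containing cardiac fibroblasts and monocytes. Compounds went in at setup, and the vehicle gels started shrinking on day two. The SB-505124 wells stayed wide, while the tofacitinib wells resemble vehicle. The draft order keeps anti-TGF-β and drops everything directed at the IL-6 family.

Dropping those antibodies assumes we have ruled out JAK signaling, but we have only tried inhibiting it from setup. In this kind of co-culture, tofacitinib can miss at 0 h and still stop most contraction if introduced at 24 h. The SB-505124 result does not validate the schedule, because TGF-β blockade works early and can fail late.

Before ordering, I need fresh triplicates from each donor for vehicle, 1 µM tofacitinib at 0 h, and 1 µM first added at 24 h. That last group decides the matter. Simply topping up will not do, since early exposure might change the cells. I will pipette into the existing medium, match vehicle at both times and check that nothing has contracted before the late dose.

At 72 h I will express lost area as a percentage of uncontracted area and compare paired donor means. If delayed dosing blocks contraction, the IL-6 family stays among our candidates. Otherwise I will check phospho-STAT3 suppression and try another addition time before cutting it, as support for exactly 24 h is slim.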